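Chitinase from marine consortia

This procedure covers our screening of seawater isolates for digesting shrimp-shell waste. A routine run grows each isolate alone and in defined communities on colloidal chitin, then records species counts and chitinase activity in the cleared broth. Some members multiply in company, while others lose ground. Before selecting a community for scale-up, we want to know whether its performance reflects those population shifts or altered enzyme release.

1. Record activity as an initial rate, because fractions of substrate digested do not add. Blend monoculture supernatants and check additivity, allowing for dilution. Stop if the enzymes act synergistically or destroy one another, since this procedure then does not apply.

2. Grow every isolate alone to several final densities spanning its solo and community counts, with equal starting chitin and harvest time. This step matters most. Activity may level off with density, so per-cell multiplication can invent suppression for members that multiply and stimulation for those that dwindle.

3. Support dependent isolates with graded doses of partners' spent medium, beginning around 1:40 to 1:10. Ultrafilter it with a cutoff well below the enzymes' size and verify inactivity, so that donor enzyme is not counted. Different donors must give a common curve, or density alone does not determine output.

4. Fit V(n) = un/(K + n) for each isolate, where n is density, u the plateau and K the density giving half of it. Compare a proportional fit too. Evidence for saturation comes from a narrow range of soil bacteria, and marine isolates may differ. Well below K, per-cell scaling is adequate.

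5. Add the curves' values at community counts to obtain P, and at solo counts to obtain S. Check S against the summed monoculture measurements to catch poor fits. Retain that simple sum as a benchmark, because it suffices when all members stay on their plateaus. The curves may predict no better, but they separate growth from other effects.

6. With observed rate O, report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Give both because they can partly cancel. If O is below one member's predicted contribution, that member supplied less than expected. Treat regulation as an inference, since calibration errors also enter O − P.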